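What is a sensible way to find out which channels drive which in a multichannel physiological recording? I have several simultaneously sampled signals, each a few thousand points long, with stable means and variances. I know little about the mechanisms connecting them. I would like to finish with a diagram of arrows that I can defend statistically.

Most people would try partial directed coherence with phase-shuffled surrogates. Unfortunately, a few nonlinear couplings can fill that diagram with significant but false arrows, even between channels elsewhere in the network.

Also run partial mutual information on mixed embedding (PMIME), which accommodates nonlinearity. If the linear diagram is much denser and substantially different, distrust all of it. PMIME can itself fail with frequency-specific coupling, so disagreement does not prove nonlinearity. Report coupling that is both nonlinear and frequency-specific as unresolved. Published findings vary, so test both on simulations resembling your recordings.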